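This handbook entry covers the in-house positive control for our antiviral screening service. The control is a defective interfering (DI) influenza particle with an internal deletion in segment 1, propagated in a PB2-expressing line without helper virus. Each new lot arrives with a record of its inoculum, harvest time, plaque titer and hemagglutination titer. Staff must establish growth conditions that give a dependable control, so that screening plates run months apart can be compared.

Accepting a lot on its titers could put a control into service that suppresses virus over ten times less than expected. The producer line supplies PB2, so neither titer should depend on the DI segment. After a very dilute inoculum, particles missing that segment probably multiply in singly infected cells, with little co-infection to restore it.

1. Grow trial lots at 0.1, 0.01, 0.001 and 0.0001 plaque-forming units per cell. Collect each at its own plaque titer maximum, because a late harvest loses activity.
2. Measure DI RNA in released particles by RT-qPCR with a primer that crosses the deletion junction. Measure segments 5 and 8 as well, since growth still requires them and they provide a baseline.
3. Record DI copies divided by the average of the two reference counts. Suspect segment loss when this value declines while the references agree. Use replicates, because variation of 40–50% is possible in both qPCR and plaque assays.
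4. Examine all segments by RT-PCR to detect additional deletions. A clean gel does not establish that all particles contain the DI segment.
5. Test each lot for interference in non-complementing cells, including a challenge of 0.01 plaque-forming units per cell. This is the most important step, and a challenge of 10 can make unequal lots appear equal. Titrate the output by plaque assay on non-complementing cells, because hemagglutination also detects defective progeny.
6. Adopt the condition with the best suppression, using DI RNA and plaque titer together as supporting evidence. RNA alone is insufficient, since heavily inoculated cultures can yield plenty of it with lower potency.
7. Requalify after any change of seed or scale, as the best condition may shift.

Support for this procedure is limited to one construct and cell line, and the missing segment is inferred from bulk RNA. Begin at 0.01, but compare independent lots, because 0.001 may serve equally well. The procedure does not address helper-dependent stocks, and MDCK assays with trypsin largely overlook interferon-mediated protection.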